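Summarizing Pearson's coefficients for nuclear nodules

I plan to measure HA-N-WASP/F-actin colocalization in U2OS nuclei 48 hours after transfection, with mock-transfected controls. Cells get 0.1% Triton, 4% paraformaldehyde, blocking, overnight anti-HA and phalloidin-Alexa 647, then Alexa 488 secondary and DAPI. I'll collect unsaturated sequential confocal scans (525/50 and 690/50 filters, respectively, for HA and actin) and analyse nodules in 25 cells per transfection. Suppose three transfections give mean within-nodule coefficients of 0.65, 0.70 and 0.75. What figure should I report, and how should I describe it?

The natural summary is a mean Pearson's coefficient of 0.70 ± 0.05 (SD, n = 3 transfections, 25 cells each). Average the nodules within each cell and then the cells within each transfection, since the transfection is your independent replicate.

Bleed-through could undo that reading, because bright HA signal leaking into the actin channel would create a correlation by itself. That would require Alexa 488 to be excited by the far-red laser and emit appreciably at 665–715 nm, or Alexa 647 to emit at 500–550 nm. With these well-separated dyes scanned sequentially, both are negligible, and unsaturated images also avoid distortion from clipped pixels.

The figure therefore stands, and you could write: "HA-N-WASP and F-actin intensities were positively correlated within nuclear nodules (Pearson's r = 0.70 ± 0.05, mean ± SD of three independent transfections, 25 cells each), indicating substantial colocalization at confocal resolution." Keep it as a coefficient, since it describes how closely the intensities vary together and does not mean 70% overlap.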